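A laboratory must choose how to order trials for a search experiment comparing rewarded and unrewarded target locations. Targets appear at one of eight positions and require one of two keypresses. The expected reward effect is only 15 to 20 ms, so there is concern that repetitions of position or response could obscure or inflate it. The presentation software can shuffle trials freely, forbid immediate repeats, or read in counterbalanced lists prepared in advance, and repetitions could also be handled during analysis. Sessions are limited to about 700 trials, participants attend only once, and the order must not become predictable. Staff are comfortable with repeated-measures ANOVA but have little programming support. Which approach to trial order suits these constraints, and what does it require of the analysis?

Shuffle trials freely within balanced blocks, and check repetitions in the analysis. This needs almost no programming and keeps the order unpredictable. A suitable design is 11 blocks of 64 trials, giving 704, with each combination of eight positions and two responses appearing four times per block. Use a fresh random order for each participant, and counterbalance the rewarded positions across participants.

Position will repeat on roughly one trial in eight and response on roughly half. Provided every position is equally likely and response is independent of position, the expected rates are the same for rewarded and unrewarded targets, so repetitions mainly add a little noise.

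Forbidding repeats would make matters worse. With two keys it forces strict alternation, and banning position repeats lets participants rule out one location. Prepared lists balance transitions exactly, but are worth the effort mainly when sequential effects are themselves the question.

The analysis requires a log of position, response, reward and accuracy in presentation order. Code repetitions before excluding anything, which takes only a spreadsheet formula comparing adjacent rows. Then remove block openers, errors, post-error trials and outliers by rules fixed in advance. Make the overall reward comparison the primary test, followed by a repeated-measures ANOVA crossing reward, position repetition and response repetition. With four rewarded positions, the smallest cells will hold only about 20 trials, and the ANOVA weights all cells equally, so treat it as a secondary check. Also confirm that the effect survives with position repeats removed, since a reward may strengthen priming on the next trial without producing a lasting preference.

Precision is the larger concern. With about 300 usable trials per condition and a trial standard deviation of 150 ms, each participant's effect has a standard error near 12 ms. Around 30 participants is a sensible starting point, to be refined with pilot data.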